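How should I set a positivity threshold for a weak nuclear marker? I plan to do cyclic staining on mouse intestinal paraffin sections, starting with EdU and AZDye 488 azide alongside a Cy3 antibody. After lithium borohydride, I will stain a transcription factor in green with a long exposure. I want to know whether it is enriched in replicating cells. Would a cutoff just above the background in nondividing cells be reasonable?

What stands out is that your weak nuclear marker follows EdU in the same channel. In mouse intestinal paraffin sections, clicked AZDye 488 is bright even after two 15-minute rounds of 1 mg/mL lithium borohydride. Your long exposure will collect that light along with the antibody signal. Seeing Cy3 disappear tells you that the borohydride was active, but it does not tell you that green is empty.

A cutoff taken from EdU-negative cells leaves this extra light out. Replicating nuclei could clear it with no transcription factor at all, giving you the enrichment you are looking for. Raising the cutoff risks discarding real, weak positives.

Fix the panel before choosing a threshold. The simplest change is to move the transcription factor to another color and put no new stain in green after the click. If you must keep the green conjugate, image it in the opening round, bleach for 15 minutes, check that it has vanished, and only then click EdU. Set your threshold on that opening image, using a negative control.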